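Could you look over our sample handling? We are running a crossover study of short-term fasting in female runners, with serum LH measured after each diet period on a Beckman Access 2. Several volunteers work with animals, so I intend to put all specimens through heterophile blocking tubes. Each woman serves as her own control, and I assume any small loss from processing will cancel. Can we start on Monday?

Hold off on pretreatment, because its error is too uneven to cancel. With Access LH reagents, these tubes leave most specimens nearly unchanged yet can inflate a considerable minority between twofold and fortyfold, which could mimic a diet effect.

Base your comparison on untreated serum. Adult evidence is sparse, so pilot the tubes on split aliquots, including several interference-free sera, on both Access and Roche Cobas. Divide treated by untreated LH for each specimen. Expect Roche ratios near one, and regard Access-only increases as probable artifacts. Refer doubtful untreated results for Roche testing.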